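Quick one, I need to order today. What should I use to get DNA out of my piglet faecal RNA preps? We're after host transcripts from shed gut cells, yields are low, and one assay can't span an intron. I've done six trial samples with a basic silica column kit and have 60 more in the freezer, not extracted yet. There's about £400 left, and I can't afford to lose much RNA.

Order the TURBO DNA-free kit, the version with the inactivation reagent. Digesting in solution is generally more thorough than on-column treatment, and there is no second column to lose RNA on. It is sold as 50 reactions, but small digests should stretch it to your 66 samples. One kit should be well within £400, though check your price.

1. Elute in about 30 µL, then add 3 µL of 10x buffer and 1 µL of enzyme.
2. Incubate at 37°C for 30 minutes.
3. Add 3 µL of well-resuspended inactivation reagent and leave for 5 minutes at room temperature, flicking occasionally.
4. Spin at 10,000 g for 90 seconds and transfer the supernatant to a low-binding tube. Leave the pellet untouched, as carryover inhibits RT and PCR.

Try it on your six trial preps before extracting the rest, keeping a little of each untreated. Compare them with and without RT, using the assay that can't span an intron. You want the no-RT control negative or at least five cycles later, preferably more, with little change in an intron-spanning host assay. Most faecal DNA is bacterial, so a drop in NanoDrop reading doesn't mean you have lost host RNA.

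If pig DNA persists, add a second 1 µL of enzyme for another 30 minutes and double the inactivation reagent, bearing in mind that you would then need a second kit. If a fivefold RNA dilution shifts the Ct by much less than the expected 2.3 cycles, you have faecal inhibitors. Use less starting material or add an inhibitor removal column, and keep your remaining money for that possibility.

Don't chase leftover bacterial DNA with repeated digests, which cost RNA. It may come from bacteria that survive lysis, so if it interferes, try vortexing for 5 minutes in lysis buffer with mixed 0.5 and 1.0 mm ceramic beads before an RNeasy Plus gDNA eliminator column. That is a sputum method and faeces could overload the column, so check a split sample by no-RT 16S PCR before switching kits.

On-column DNase is the alternative if handling time matters most, but it is likelier to leave enough DNA to affect your vulnerable assay. Whichever you use, run that assay's no-RT control on every sample, and keep the other 60 frozen until the trial works.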